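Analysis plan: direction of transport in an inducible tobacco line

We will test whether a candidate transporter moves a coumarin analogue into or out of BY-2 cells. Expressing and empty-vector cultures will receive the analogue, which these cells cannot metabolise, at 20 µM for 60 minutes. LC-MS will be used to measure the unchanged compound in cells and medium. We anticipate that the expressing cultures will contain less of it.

The parent compound will be the only analyte. That choice would be unsafe for a substrate such as fraxetin, which BY-2 cells largely store as glycosides, and whose free level can rise in cells expressing an exporter. Our analogue is not metabolised. The intracellular parent is therefore the entire retained pool, with no conjugate to conceal it or release it.

Samples and data will be handled in the following order.

1. Independently grown replicate cultures of both lines will be adjusted to a common density and put through identical induction. The volume and dose for each flask will be recorded.
2. At 60 minutes, each culture will be filtered using the same procedure. Cell mass and medium volume will be noted, and both fractions will be frozen without delay.
3. Cells will be extracted in acidified methanol. The analogue will be quantified against its own standard, prepared in blank cell extract or blank medium as appropriate.
4. Concentrations will be converted to moles per flask, giving C for the cells and M for the medium.
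5. Recovery will be computed as (C + M) divided by the amount supplied. Any difference between lines will be investigated before interpretation, because losses during handling can imitate transport.
6. The primary outcome will be the retained fraction, C/(C + M). We will report the difference between lines with a confidence interval, treating each independent culture as one replicate.

No glycoside survey, glycoside standard or lysate enzyme assay is scheduled, since differences in conjugation or hydrolysis cannot affect this substrate.

The results will be read in the ordinary way. More analogue in expressing cells with less in their medium will indicate import. The anticipated pattern, less in the cells and more in the medium, will be reported as evidence of export.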